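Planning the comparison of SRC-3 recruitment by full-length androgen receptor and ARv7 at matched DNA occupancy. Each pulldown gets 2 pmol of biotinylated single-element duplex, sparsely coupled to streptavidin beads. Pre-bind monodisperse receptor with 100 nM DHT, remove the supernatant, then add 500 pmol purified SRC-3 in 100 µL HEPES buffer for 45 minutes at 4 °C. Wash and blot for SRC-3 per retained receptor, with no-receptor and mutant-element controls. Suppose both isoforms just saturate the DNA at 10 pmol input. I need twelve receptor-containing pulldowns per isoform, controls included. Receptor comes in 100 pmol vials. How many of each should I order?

Twelve pulldowns at 10 pmol each come to 120 pmol per isoform, which is more than one vial and comfortably less than two. Before ordering, I should see whether anything in the protocol would force that input up. Each element takes a dimer, so 2 pmol of duplex holds about 4 pmol of receptor. Saturation at 10 pmol is consistent with that, and it already includes whatever protein is inactive or stays in the supernatant. The mutant-element controls are among my twelve, and the no-receptor controls cost no receptor.

The step that could treat the isoforms unequally is removing the supernatant, because the free DHT goes with it. Full-length receptor needs hormone to hold its ligand-binding domain in the active conformation, whereas ARv7 lacks that domain. If the hormone came off, I would underestimate full-length recruitment and have to repeat the set. But DHT leaves the receptor over many hours in the cold, and my incubation lasts 45 minutes at 4 °C. The receptor should stay largely loaded through the washes.

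Could the receptor itself leave the DNA in that time? Some may, and the isoforms need not leave equally fast. Adding more at the start would not help, though, since the sites are already full and the excess is discarded. I am measuring SRC-3 per retained receptor, which accounts for moderate losses, and the same blot will show how closely occupancy stayed matched.

Nor do I see a reason to scale up for signal. SRC-3 is at 5 µM, over a hundredfold in excess of bound receptor, so binding will not deplete it, and even a tenth of a picomole recovered is normally enough for a blot. Sparse coupling and monodisperse receptor also make it unlikely that clustering will inflate recovery for either isoform.

I am confident the simple arithmetic holds. I will order two vials of full-length receptor and two of ARv7, leaving 80 pmol of each for handling losses and repeats.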